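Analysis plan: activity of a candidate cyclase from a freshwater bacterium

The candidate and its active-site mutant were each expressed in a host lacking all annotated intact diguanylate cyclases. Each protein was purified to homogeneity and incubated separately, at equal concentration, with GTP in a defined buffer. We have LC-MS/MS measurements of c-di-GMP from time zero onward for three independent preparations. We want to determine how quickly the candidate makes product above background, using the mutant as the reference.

A rate taken hastily from the final sample would count any c-di-GMP carried in with the protein as new product. We will therefore fit the initial linear part of each time course, subtract the mutant's slope from the candidate's, and divide by enzyme concentration. We will report the mean and spread across preparations, treating nondetects as upper bounds.

A mutant reference can mislead in living cells. There, a deletion strain may retain nearly wild-type c-di-GMP from sources such as pseudogenes with surviving catalytic domains, and a dead cyclase can push that pool below detection. Reports are limited and mixed, so anyone seeking a cellular baseline should check their own strain with an empty vector.

Our reactions contain purified protein in defined buffer. They have no other cyclase to inhibit and no degrading enzyme to stimulate. The mutant is an appropriate background control, and the subtraction will proceed as planned without additional strains. The resulting rate will describe the enzyme under these assay conditions.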